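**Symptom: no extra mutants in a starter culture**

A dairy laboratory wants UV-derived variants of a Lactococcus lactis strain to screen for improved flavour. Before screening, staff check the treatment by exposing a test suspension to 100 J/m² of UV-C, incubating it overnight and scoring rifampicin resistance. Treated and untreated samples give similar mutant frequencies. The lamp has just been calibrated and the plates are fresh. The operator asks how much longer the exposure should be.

**Likely cause:** Flat results can arise when irradiation leaves so few survivors that hardly any new mutants remain. Those survivors repopulate the broth and disguise the damage. Longer exposure would make this worse.

**Remedy:** Try less UV first. Expose aliquots of independent mid-exponential cultures to 0, 2, 5, 10, 20 and 100 J/m², holding medium, density and depth fixed. Include reference strains with and without the mutagenic polymerase Pol V. Count survivors directly after exposure. Following overnight growth in darkness, calculate resistant cells per viable cell, and express each dose's median as a multiple of the untreated median. Assess differences with rank tests adjusted for multiple comparisons.

**Next action:** Reduce the dose further if the smallest exposure works best or remains highly lethal. If there is no killing at all, check the lamp and shielding before going higher. Log dose, survival and induction together, and treat the original negative as inconclusive.

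**Caution:** These starting doses draw on sparse evidence from Pseudomonas. Let the starter's own results set its working dose.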